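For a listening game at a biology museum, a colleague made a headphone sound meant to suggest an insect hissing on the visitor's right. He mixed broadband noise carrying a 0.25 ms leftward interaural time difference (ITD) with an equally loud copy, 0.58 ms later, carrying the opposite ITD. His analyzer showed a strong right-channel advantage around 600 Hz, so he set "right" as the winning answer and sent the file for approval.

Check first whether the right channel's advantage holds across the whole spectrum. Here it repeatedly reverses, so the 600 Hz reading misleads, and most visitors should hear the leading, left side. Trimming the onset is unlikely to help, because the overlap also favors the lead even with neutral long-term phase. A plausible explanation is that listeners weight ITDs most while each band's envelope climbs. To move the insect right, set the delay equal to the ITD, 0.25 ms, so that level differences all favor the lag. Then confirm by listening.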